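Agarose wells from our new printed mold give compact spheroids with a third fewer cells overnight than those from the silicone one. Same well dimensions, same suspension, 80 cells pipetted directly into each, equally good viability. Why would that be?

I'd suspect cells are stranded on rough walls. Printing leaves layer lines, typically 25 to 100 µm apart, and agarose copies them as ledges big enough to hold cells. Those cells can stay there for days, while the rest form a healthy but smaller spheroid. A rigid mold can also tear the gel on removal, roughening the walls further or letting cells escape into cracks or underneath. Resin leachates are a distant third, given the good viability and compaction.

Seed calcein-labeled cells in both types of well and focus from rim to floor after a few hours. Rings of cells up the walls indicate ledges, while scattered patches or cells below the floor suggest tears. A vertical slice of an empty gel will often show either defect. If everything arrives but some cells stay loose, test medium soaked with printed-mold agarose on your silicone-cast wells.

For ledges, try spinning at 100 to 200 g for three minutes just after seeding, or print finer layers with steep walls. Polishing or coating can reduce layer lines but may not stop the trapping, since demolding itself can damage the walls. A silicone copy of the unsmoothed print would keep the ridges. For tears, use 2% agarose and chill and wet it before demolding. For leachates, wash and post-cure the mold thoroughly, and soak the gels through several medium changes.

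Use the silicone mold until the counts match, because seeding extra cells would only correct the average. Even there, treat 80 as an upper bound on the starting count until you've seen that the walls are clear.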